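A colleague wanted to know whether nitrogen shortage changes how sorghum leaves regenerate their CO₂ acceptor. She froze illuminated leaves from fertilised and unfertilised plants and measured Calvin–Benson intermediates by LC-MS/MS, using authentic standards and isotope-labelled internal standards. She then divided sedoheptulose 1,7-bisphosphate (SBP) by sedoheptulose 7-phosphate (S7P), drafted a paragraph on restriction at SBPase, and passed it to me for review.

The calibration is careful, but it cannot show that this SBP takes part in photosynthesis. In maize and cassava, much of the signal stays unlabelled in ¹³CO₂, reflecting either an inactive pool or an indistinguishable compound. That can inflate the ratio severalfold. Sorghum may or may not share the problem, so she needs her own check.

She should feed leaves from both nitrogen treatments humidified air with ambient-level ¹³CO₂, at growth light and temperature. Samples should be freeze-clamped unshaded between ten seconds and an hour, alongside unlabelled controls. After correction for natural abundance, each compound's active fraction, f, is roughly one minus its wholly unlabelled fraction at the plateau.

If SBP labels like the other intermediates, her totals stand. If it stalls while S7P labels well, she should also report (SBP × f_SBP)/(S7P × f_S7P), which assumes that the active pool turns over fully and the rest never labels. Until then, I would call the ratio unvalidated and keep only those nitrogen effects that survive dropping SBP.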